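A method that recognizes one chemical form of a target reports the other forms as absent. In Bacillus subtilis lacking RNase J1, sequencing that captures only monophosphate RNA ends overlooks cuts that leave a hydroxyl. The fragment appears only after an unidentified activity trims it, two nucleotides downstream. The true cut site looks empty because its chemistry is wrong for the method.

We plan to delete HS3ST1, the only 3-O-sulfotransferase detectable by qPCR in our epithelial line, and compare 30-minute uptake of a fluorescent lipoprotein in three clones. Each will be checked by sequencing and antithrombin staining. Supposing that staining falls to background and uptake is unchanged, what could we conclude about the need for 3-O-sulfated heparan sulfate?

Here a claim about every form rests on a selective probe, whose silence covers only what it can bind. Antithrombin corresponds to the capture step, and the 3-O-sulfated motifs it ignores correspond to hydroxyl ends. Unlike the trimmed RNA, they leave no displaced signal to warn us. We would overestimate depletion and might wrongly rule out 3-O-sulfation.

Neither background staining nor undetectable transcripts shows that the modification is gone. About three-quarters of the measured total can remain, although that figure rests on one cell line and the source is unknown.

1. Conclude only that uptake does not require HS3ST1-dependent, antithrombin-binding sites.
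2. Purify heparan sulfate from about four million cells per genotype.
3. Add carbon-13 standards for several 3-O-sulfated motifs, and digest with heparin lyases I and II.
4. Quantify tetrasaccharides and disaccharides by LC-MS/MS, and call dispensable only the structures that disappeared.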